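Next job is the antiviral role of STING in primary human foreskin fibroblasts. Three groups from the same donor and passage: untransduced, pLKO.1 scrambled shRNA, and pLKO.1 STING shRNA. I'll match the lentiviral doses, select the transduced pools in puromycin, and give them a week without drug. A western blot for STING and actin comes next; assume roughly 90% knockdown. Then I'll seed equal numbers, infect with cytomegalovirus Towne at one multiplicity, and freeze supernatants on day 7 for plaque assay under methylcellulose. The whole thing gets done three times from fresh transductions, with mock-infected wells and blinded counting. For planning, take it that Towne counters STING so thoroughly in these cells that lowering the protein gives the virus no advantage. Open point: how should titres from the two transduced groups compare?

Since you are assuming that Towne already neutralises STING, the question is whether anything else separates the two transduced pools. One candidate is the hairpin itself, which could repress partly matching transcripts that the scrambled sequence leaves alone. Your blot wouldn't reveal that, and fresh transductions would reproduce it. To change the answer, though, it would have to hit something limiting for viral growth, or impair the fibroblasts, enough to shift yield beyond the roughly twofold scatter typical of plaque titres. Most seed-mediated repression is modest, and nothing here suggests a troublesome sequence, so I wouldn't plan around it.

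Lentiviral exposure and puromycin could also leave the cells stressed or primed by interferon, perhaps unequally if the vector is sensed through STING. However, early sensing largely precedes knockdown, the doses are matched, and selection plus a drug-free week gives a transient response time to fade. Equal seeding removes most of the effect of any earlier growth difference. Whatever remains should mainly separate both pools from the untransduced cells.

I would expect about the same day 7 titre from the STING and scrambled pools, within roughly twofold and with no consistent direction across the three runs, despite 90% knockdown. That would mean that lowering STING gives Towne no measurable advantage under these conditions, which is compatible with STING being antiviral but effectively countered. Go ahead as planned, and bring in a second hairpin or an shRNA-resistant rescue if a reproducible difference appears.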